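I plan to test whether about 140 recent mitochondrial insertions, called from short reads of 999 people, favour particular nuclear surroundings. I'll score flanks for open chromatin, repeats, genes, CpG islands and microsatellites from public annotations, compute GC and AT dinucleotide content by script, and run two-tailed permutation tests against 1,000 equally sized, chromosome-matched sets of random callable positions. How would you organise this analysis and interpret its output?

The first thing I'd ask is whether the permutations could hide a real preference. With 1,000 sets, your smallest two-tailed p-value is about 0.002, which is adequate unless you correct across more than about 25 tests. Sensitivity is mainly set by the 140 sites. As a rough guide, a feature covering half the background needs a shift of about 12 percentage points for reliable detection before correction, while one covering 1% gives only one or two expected hits. Strong preferences for common features should therefore show up, although modest effects and depletion from CpG islands may not. That is a limit of sample size, and no fault in the procedure.

The other concern is that short reads find insertions more easily in unique sequence, which could mimic avoidance of repeats. Drawing your null from callable positions deals with most of this, provided callability reflects the mapping and depth filters used for discovery. Any remainder is unlikely to produce a large effect.

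I'd go ahead as planned. Put everything on one genome build, fix the windows in advance, and score reference flanks without the inserted sequence. Use narrow windows for base composition only where breakpoints are precisely placed. Run real and random sites through identical code, taking one statistic per feature, such as the fraction overlapping or mean GC. Calculate each tail as (b + 1)/1,001, where b counts random sets at least as extreme, double the smaller tail, and adjust across features. Report the observed value, null mean, central 95% null range and fold enrichment.

Read a significant result as an association among detectable, surviving insertions, remembering that GC, genes and CpG islands are correlated and that public chromatin maps only approximate the germline. If little is significant, you can reasonably conclude that these insertions show no strong preference for the well-represented features within the callable genome.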